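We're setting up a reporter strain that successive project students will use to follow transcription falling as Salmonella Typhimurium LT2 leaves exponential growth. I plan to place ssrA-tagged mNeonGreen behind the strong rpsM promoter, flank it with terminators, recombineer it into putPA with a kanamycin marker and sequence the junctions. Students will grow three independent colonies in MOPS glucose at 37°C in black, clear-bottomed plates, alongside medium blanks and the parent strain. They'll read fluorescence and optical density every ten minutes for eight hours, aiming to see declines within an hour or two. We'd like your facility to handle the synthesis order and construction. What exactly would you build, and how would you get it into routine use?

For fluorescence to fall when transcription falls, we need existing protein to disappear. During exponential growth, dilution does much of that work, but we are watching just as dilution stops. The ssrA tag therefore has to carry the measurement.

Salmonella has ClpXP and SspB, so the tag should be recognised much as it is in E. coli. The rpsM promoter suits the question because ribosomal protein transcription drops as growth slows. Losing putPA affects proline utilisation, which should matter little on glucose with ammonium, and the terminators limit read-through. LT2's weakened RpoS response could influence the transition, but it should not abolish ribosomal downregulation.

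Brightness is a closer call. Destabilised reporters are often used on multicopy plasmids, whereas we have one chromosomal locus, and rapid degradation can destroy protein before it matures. Can we assume that promoter strength will cover that loss whichever tag we order? If it cannot, we would finish construction with a strain indistinguishable from its parent. Principles do not tell us how weak the tag must be, so the choice rests on the little that has been measured with these constructs. Single-copy reporters with LVA or AAV can be undetectable even behind a strong promoter, and mNeonGreen is especially sensitive. With ASV, usually considered slow, it stays measurable and halves in roughly an hour, fast enough for the students.

I would therefore specify ASV and otherwise construct your design as written. Not every lab sees the same behaviour, so before banking the strain we should check its brightness against the parent and an untagged control, then block translation during growth and at the transition, reading decay every ten minutes for three hours.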